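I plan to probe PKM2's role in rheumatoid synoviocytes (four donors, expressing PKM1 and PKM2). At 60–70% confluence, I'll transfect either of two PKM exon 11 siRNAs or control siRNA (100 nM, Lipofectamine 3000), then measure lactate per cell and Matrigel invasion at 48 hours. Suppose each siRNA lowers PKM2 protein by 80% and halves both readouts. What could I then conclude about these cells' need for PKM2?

Assigning a phenotype to a protein with two independent siRNAs works best for genes with one relevant product. It relies on the targeted sequence belonging only to the message for that protein. Agreement between the siRNAs then argues against unrelated off-target effects. Those are possible at 100 nM, but two different sequences are unlikely to halve both readouts by coincidence.

PKM offers that specificity only in a short region. PKM1 and PKM2 arise through mutually exclusive splicing, with exon 9 included in PKM1 and exon 10 in PKM2. In the standard numbering, exon 11 is present in both mature messages. Since these synoviocytes express both isoforms, each siRNA will have a perfectly matched target in each, and PKM1 will probably fall to a broadly similar extent. The two siRNAs would agree because they share this problem, and a PKM2 immunoblot would not reveal it.

PKM1 loss could be negligible if it supplied very little of the pyruvate kinase activity, but that has not been established. PKM2 may well be more abundant, yet PKM1 is constitutively active and can contribute more than its abundance suggests. Retained PKM1 might also sustain glycolysis after selective PKM2 loss, which is exactly the possibility that a claim of PKM2 dependence must exclude.

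The result would support the conclusion that PKM expression as a whole contributes to lactate production and invasion, but it would not establish a need for PKM2 specifically. The siRNA sequences should be mapped against both transcripts, in case the supplier numbers exons differently, and replaced with exon 10 siRNAs if they are shared. Isoform-specific blots should then confirm that PKM2 falls while PKM1 is preserved. Rescue with siRNA-resistant PKM2 or PKM1 at comparable levels would complete the test: rescue by PKM2 alone would indicate an isoform-specific requirement, whereas rescue by either would indicate a need for sufficient pyruvate kinase activity.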